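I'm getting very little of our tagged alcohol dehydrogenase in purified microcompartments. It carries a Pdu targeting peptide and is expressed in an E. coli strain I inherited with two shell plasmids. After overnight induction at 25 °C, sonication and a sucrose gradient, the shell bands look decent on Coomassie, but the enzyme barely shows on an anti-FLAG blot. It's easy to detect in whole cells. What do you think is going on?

My best bet is that the enzyme aggregates, as Pdu-tagged cargo often does, and is lost in the clearing spin. Blot equivalent proportions of pellet, supernatant and every gradient fraction.

- If it's in the pellet, reduce cargo induction and try 18 °C.
- If it's atop the gradient, it probably isn't being recruited. Sequence both shell plasmids, since they may encode an incomplete Pdu shell or different shell types that mix. Check that the peptide is at the extreme N-terminus, and induce cargo before or alongside the shells.
- If plenty of shell protein stays on top too, suspect breakage and replace sonication with lysozyme and B-PER II.
- If the signal disappears or shifts down, add protease inhibitors.

If the plasmids encode α-carboxysomes and Pdu compartments, your prep may recover mainly carboxysomes. Check by blotting a Pdu prep (lysozyme, B-PER II, 20,000 g pellet) from half the culture.

If loading stays poor, swap peptides (PduP or PduD) or attach the enzyme through SpyTag/SpyCatcher.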